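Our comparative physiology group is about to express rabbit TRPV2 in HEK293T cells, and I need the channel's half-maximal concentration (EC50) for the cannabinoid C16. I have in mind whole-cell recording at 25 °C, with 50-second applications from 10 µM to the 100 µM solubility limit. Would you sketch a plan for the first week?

Start by checking response size and speed. With rat TRPV2 in HEK293T cells, prior heating greatly enlarges C16 currents, yet they keep climbing for minutes at 25 °C. If rabbit channels behave similarly, your readings would fall short and could distort the curve.

In a few cells, one per coverslip, hold at −70 mV without agonist and heat once from 25 to about 60 °C at 5 °C/s. Back at 25 °C, apply 10 and 100 µM for three minutes each, with vehicle controls. Keep this priming only if responses exceed those of unheated cells.

If both currents are measurable and level within 50 seconds, stay at room temperature. Otherwise, repeat at 42 °C, subtracting the warm baseline.

*"Can I count on 42 °C doing the trick?"*

No. It works for primed rat channels, but your pilot must answer for rabbit. Collect the curve at 42 °C if measurable currents plateau on a stable baseline. If they keep climbing, check compound delivery and report fixed-time responses instead of a steady-state EC50.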